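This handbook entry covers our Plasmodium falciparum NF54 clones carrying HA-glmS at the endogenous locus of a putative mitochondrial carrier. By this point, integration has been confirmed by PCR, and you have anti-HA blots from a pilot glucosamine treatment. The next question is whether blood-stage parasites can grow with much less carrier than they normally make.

Most people first compare HA bands with and without glucosamine. That shows only that the switch responds.

1. Grow NF54 and the clones, treated and untreated, in biological triplicate, because insertion alone can alter expression.
2. Blot stage-matched samples with an anti-carrier antibody, because NF54 lacks HA.
3. Divide every loading-corrected signal by untreated NF54's, because removing 70% from a threefold baseline still leaves 90% of normal.
4. Follow growth in all four arms for three cycles, because effects can lag. Healthy growth at near-parental abundance says little about need.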